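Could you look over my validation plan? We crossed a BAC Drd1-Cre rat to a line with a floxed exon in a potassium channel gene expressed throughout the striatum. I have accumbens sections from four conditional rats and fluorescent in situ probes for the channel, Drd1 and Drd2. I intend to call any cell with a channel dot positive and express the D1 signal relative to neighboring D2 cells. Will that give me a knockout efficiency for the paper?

That ratio assumes the D2 cells are normal. In mice, GENSAT Drd1-Cre can remove a floxed gene's mRNA from most accumbens shell D2 neurons too, possibly because early Cre expression leaves permanent deletions. The evidence is narrow, and your rat line may be selective, so measure it.

1. Hybridize conditional, Cre-negative and, if obtainable, germline-null sections together, keeping both cell markers.
2. Get the channel probe's exact boundaries. If it reaches retained exons, it may detect a shortened transcript, which RT-PCR across the deletion can reveal. A one-dot rule can score about a fifth of null cells positive.
3. Set dot and intensity cutoffs on the Cre-negative and null tissue, then score blind.
4. Using positive fractions, calculate retention separately for D1 and D2 cells as (conditional − null) / (Cre-negative − null). Efficiency is one minus retention. Without a null, say that residual signal cannot be separated from background.

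Call the knockout selective only if retention is near zero in D1 cells and near 100% in D2 cells.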